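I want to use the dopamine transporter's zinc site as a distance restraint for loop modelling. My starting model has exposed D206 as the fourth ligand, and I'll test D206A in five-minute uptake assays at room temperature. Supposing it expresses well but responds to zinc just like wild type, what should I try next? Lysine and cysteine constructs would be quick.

You would be moving from taking a side chain away to installing different chemistry. A new group can change activity even where the original did nothing, by acting at a distance or making its own contact.

Here, lysine or cysteine can weaken zinc potency severalfold, although D206 probably isn't a ligand. Count that as confirmation and your restraint could drag the loop to the wrong place.

A silent alanine isn't decisive, since some sites survive losing a ligand, but modest shifts in those mutants can't cancel it. Try D191 next: a zinc-bound cryo-EM structure has it on the metal, with D206 nearly 15 Å away. Labs differ on this assignment, so measure both distances in the available structures. Then titrate both alanine mutants from submicromolar to millimolar zinc, beside wild type and a mutant lacking an essential ligand. Leave D206 unrestrained meanwhile.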